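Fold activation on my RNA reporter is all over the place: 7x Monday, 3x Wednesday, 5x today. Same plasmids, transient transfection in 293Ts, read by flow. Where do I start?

Start with the denominator. When the off state sits near autofluorescence, small shifts can double the fold change. Compare the raw on, off and untransfected medians across your three runs, then work through these causes, likeliest first.

1. If the off value moved, suspect background or variable leak. Subtracting autofluorescence helps only when the signal is clearly above it. Otherwise, report on and off separately, or raise the reporter dose cautiously. If your reporter relies on degradation to stay dark, as with Pepper/tDeg, a bright off state suggests it is being made faster than it is cleared. Even the EFS promoter can be too strong, so try UbC or miniCMV, with and without the RNA.

2. If the on value tracks the percentage transfected, suspect delivery. Include a constitutive fluorescent marker, ideally on the reporter plasmid, and compare medians within a fixed, moderate expression window. Use master mixes, with total DNA held constant.

3. If delivery was similar but the response changed, suspect cell state or timing. Seed counted cells from one low-passage stock, transfect at 60 to 70% confluence, and always harvest at the same time, say 48 hours.

4. If untransfected cells or beads shifted too, check detector settings and compensation, and make sure bright cells stay on scale.

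Next time, run triplicate wells from separately prepared complexes on two days, using about 500 ng DNA per well of a 24-well plate. Scatter within a day points to pipetting or complex formation, while shifts between days point to the cells or instrument. If the gated results still wander, integrate the reporter stably.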